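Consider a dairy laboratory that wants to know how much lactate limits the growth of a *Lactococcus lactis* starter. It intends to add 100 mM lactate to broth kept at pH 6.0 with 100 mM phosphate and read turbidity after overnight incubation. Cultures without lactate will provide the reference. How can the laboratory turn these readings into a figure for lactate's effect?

Measure lactate's effect at 0, 10, 50 and 100 mM phosphate, tracking pH throughout. To see why, write turbidity as T = T₀ × A × B × J, where T₀ is untreated growth, A and B are the separate acid and buffer factors, and J is their interaction. The buffered reference gives T₀ × B, so dividing by it leaves A × J. Even a harmless buffer leaves J unknown.

For succinate and strong phosphate in a *C. difficile* strain, J is roughly one quarter; for this starter, it must be measured. If the ratio stays constant and references grow normally, retain your buffer. If it changes at matched pH, weaken or replace the buffer and recheck.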